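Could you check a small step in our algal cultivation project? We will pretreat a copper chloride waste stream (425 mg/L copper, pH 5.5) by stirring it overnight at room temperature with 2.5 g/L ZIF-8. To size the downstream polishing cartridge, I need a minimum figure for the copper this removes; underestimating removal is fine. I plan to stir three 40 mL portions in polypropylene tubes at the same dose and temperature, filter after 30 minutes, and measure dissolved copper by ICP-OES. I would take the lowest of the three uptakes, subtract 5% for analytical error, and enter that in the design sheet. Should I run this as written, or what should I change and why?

The stream contains about 6.7 mM copper, and the dose supplies about 11 mM zinc with 22 mM methylimidazolate. Complete removal would mean 170 mg/g, or roughly 0.6 copper per zinc. There is enough material for high uptake, but at that ratio the framework is a reagent being substantially consumed. A 30-minute result is a minimum for overnight treatment only if captured copper stays in the solid while that solid changes.

That is not assured. ZIF-8 is vulnerable to mildly acidic water and to copper displacing its zinc. Exchange at the surface and precipitation of basic copper chloride can happen within minutes, whereas breakdown of the crystal interiors and recrystallization can continue for hours. The released linker consumes acid, which favors keeping copper insoluble, so removal may well hold or improve. However, the linker also binds copper in solution, and a disintegrating solid can shed copper-bearing fines that pass a filter. The dose alone does not tell us where that balance lies by morning.

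The proposed margin offers little protection. Five percent of even complete uptake is only 21 mg/L, or 0.33 mM copper. At four ligands per copper, that amount would tie up just 6% of the linker inventory, although protonation will limit how much is available. The cartridge is also sensitive to small reversals, since a fall from 95% to 85% removal triples its load.

The remaining details are sound. Each tube holds 17 mg of copper, far more than polypropylene walls could take up, and ICP-OES has ample sensitivity. Choosing the lowest of three reasonably allows for scatter, but cannot correct a timing bias shared by all three.

Change the contact time: stir the three portions for the full overnight period used in the process, then filter, measure and enter the lowest uptake less 5%. Copper release during framework breakdown is a risk, not an established outcome, but I am not confident enough of its absence to call a 30-minute figure a minimum.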